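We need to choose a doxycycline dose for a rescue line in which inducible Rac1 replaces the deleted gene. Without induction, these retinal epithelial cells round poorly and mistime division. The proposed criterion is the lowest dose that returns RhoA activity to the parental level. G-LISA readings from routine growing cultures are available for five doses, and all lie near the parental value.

A lysate reports the average activity of its cells, weighted by the protein each contributes. Suppose a fraction f has k times the control activity, with activity and protein per cell otherwise equal. The measured ratio is then

R = (1 − f) + fk = 1 + f(k − 1).

Rac1 loss can raise RhoA specifically in G2. Taking f = 0.12 and k = 2 for illustration, no rescue gives 1.12, half rescue gives 1.06, and full rescue gives 1. Ordinary assay noise could let an ineffective dose pass.

The term we can control is f. Raising it to 0.8 spreads those values to 1.8, 1.4 and 1.

Therefore, enrich parental, uninduced and induced cultures in G2 with about 9 µM RO-3306 for 16–20 hours. Confirm similar enrichment by DNA content, and lyse without release so that f stays comparable. Include asynchronous and double-thymidine G1/S samples, because G2 specificity is not established across cell types. If uninduced cells show a G2 excess over at least three independent experiments, choose the lowest dose that removes it, then confirm normal rounding without arrest.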